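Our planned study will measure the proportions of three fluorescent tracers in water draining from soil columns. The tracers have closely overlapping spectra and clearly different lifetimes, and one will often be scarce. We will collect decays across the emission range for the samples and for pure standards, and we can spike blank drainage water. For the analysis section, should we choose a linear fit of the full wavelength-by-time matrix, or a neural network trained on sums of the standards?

Neither option is safe by default. A network fed matrices normalized as a whole can pass synthetic validation yet nearly erase a scarce component, and a full-matrix linear fit can fail similarly. The pattern of intensity over wavelength is the probable culprit for the network. The evidence comes from aqueous elastin and flavin mixtures on a single spectrometer, so we will treat both the failure and the remedy as possibilities to check in drainage water.

We will background-correct the standards, divide by concentration, and sum them in fraction steps of 0.1. Afterward, we will remove channels where our signal is dim and set each remaining decay's peak to 1, doing the same for samples.

That network will be compared with the other three combinations of per-channel or whole-matrix scaling, with or without dim channels. The test will use three to five known mixtures in blank drainage water, including a scarce tracer and a change of dominant tracer. A fresh mixture will confirm the winner.

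Our choice is the network with per-channel scaling and dim channels removed, provided it passes, unless whole-matrix scaling recovers the spiked fractions throughout our range.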